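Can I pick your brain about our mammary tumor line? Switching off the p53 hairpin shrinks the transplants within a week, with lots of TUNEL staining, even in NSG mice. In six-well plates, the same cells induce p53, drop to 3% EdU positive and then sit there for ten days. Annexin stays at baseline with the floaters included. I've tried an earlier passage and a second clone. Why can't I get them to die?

Probably because your dish protects them. p53 is clearly working, but cells that only arrest on plastic can both arrest and die in 3D matrix or a tumor. That varies between models and may not hold for your mammary line, so compare formats directly. More clones are unlikely to help.

I'd try these in order, each with the hairpin on and off, reading death at two and four days:

- Take away the plastic. Embed cells in cold 3:2 Matrigel and medium, and let colonies form for 48 hours before switching, with monolayers alongside. Stain intact gels with calcein AM and ethidium homodimer, and parallel gels for cleaved caspase-3. Look beyond the colony centers, where cells can die anyway. Ultra-low-attachment plates are another option, since mammary cells depend heavily on adhesion for survival.
- Remove survival support. Drop serum to 0.5% and omit any insulin or EGF, then try 1% oxygen and low glucose, separately and together.
- Add back the host. NSG mice still have macrophages and neutrophils, which may kill or clear arrested cells, so try macrophage coculture or 10 ng/mL TNF.

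Your existing sections are the quickest guide. Co-stain for cleaved caspase-3, keratin, CD31 and F4/80. Dying tumor cells far from vessels suggest metabolic stress, while death beside macrophages hints at host involvement, although they may just be clearing up. This also checks that the TUNEL signal is apoptosis rather than necrosis.

If nothing works, add 1 µM navitoclax to the arrested cells. Rapid, selective death would show that they are primed but protected by BCL-2 family proteins. You can then study the natural death response in tumor slices or early transplant harvests.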